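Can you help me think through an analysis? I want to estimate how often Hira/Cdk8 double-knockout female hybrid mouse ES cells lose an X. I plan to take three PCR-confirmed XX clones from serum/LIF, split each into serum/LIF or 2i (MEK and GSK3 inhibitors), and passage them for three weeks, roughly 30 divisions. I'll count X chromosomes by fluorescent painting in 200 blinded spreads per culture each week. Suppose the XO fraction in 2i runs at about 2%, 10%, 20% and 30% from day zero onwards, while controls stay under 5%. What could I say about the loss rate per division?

Chromosome painting counts the XO cells present, which include both new losses and descendants of earlier ones. The time course helps separate these. Steady loss gives an almost linear early rise, whereas outgrowth of a rare population starts slowly and accelerates.

Could the initial 2% simply have outgrown the XX cells? Reaching 30% would require an advantage of roughly 10% per division, which is conceivable. However, a constant advantage would give about 2%, 5%, 13% and 30%. Your intermediate values of 10% and 20% are well above that, given sampling errors of roughly 1 to 2 percentage points with 600 spreads. Provided the three clones agree, steady outgrowth alone fits poorly.

Continuing loss fits well. With equal growth, the XX fraction falls by a factor of (1 − r) per division, so 0.70/0.98 = (1 − r)^30 and r is about 1.1%. That predicts approximately 12%, 22% and 30%, close to your series. A modest growth advantage on top of new losses could still lower the number: a 5% advantage with 0.5% loss also fits.

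You could therefore say that the data support recurrent X loss in 2i at roughly 1% per XX cell per division, assuming equal growth, with the true rate possibly about half that if XO cells grow somewhat faster. The same calculation gives about 0.1% or less in serum/LIF.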